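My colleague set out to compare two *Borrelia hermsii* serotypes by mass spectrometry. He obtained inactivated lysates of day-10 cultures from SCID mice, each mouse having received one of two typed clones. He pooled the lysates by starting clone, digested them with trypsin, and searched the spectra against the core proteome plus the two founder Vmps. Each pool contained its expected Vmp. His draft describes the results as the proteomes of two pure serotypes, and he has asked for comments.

The claim of purity is unsupported. These bacteria switch Vmp spontaneously, so a host without antibodies lets new serotypes build up while the original remains. Most cultures taken on day 10 should be presumed mixed. Finding the expected Vmp shows only that the founder is present, and this search could not identify variants missing from its database.

He should search again with the strain's full Vmp repertoire. He should also obtain DNA from each unpooled culture, amplify the vmp expression locus, and compare complete digests and sequencing traces with those of the inoculum. Additional bands or superimposed peaks point to mixtures, and deep sequencing can settle doubtful cases.

The most useful repair is to request earlier harvests with little outgrowth, and to pool only those that pass typing. Day 3 is a candidate, although it is borrowed from immunocompetent mice and needs a short SCID time course to confirm it. How large the variant fractions are cannot be assumed. Until he measures them, he should describe each pool by its starting serotype.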